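"No calcium, no transport, so calcium must be the switch." That inference can fail for a transporter rebuilt into negatively charged vesicles in low-salt buffer. Magnesium supports uptake just as well, and the protein's calcium sensor is dispensable. Probably the vesicles need some divalent ion to remain stable.

A related mistake is to conclude that a yeast strengthens the gut barrier because it raises electrical resistance across cultured cells. Other yeasts do so too, including one that opens the barrier, possibly because settled cells impede current. In both examples, something looks special until it is compared with another member of its class.

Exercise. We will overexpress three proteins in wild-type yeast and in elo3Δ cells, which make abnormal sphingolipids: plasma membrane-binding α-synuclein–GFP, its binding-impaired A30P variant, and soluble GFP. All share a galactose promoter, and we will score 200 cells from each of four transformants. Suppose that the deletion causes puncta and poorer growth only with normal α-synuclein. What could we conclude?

Solution. The panel contains just one member of the relevant class, abundant membrane-targeted proteins. With a single member, properties of the class can't be separated from those of the individual. We have tested calcium without magnesium, or one yeast without a second. A30P doesn't fill the gap, because weakening its binding also lightens the load on the membrane. Claiming specific aggregation would therefore overstate the result.

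In fact, harmless GFP given a plasma membrane anchor also shifts into puncta in elo3Δ cells and slightly impairs their growth, while soluble GFP is unaffected. As the experiment stands, we must say that any abundant membrane-targeted protein might behave as α-synuclein does.

Add GFP carrying Ras2's last nine residues at its extreme C terminus, with matched vector, promoter and abundance. Confirm that it reaches the membrane harmlessly in wild type. Then compare puncta at six hours and mutant-to-wild-type growth ratios at three days. Expect the puncta to be shared. α-Synuclein may well be more toxic, and only that margin over anchored GFP is a candidate for specificity.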